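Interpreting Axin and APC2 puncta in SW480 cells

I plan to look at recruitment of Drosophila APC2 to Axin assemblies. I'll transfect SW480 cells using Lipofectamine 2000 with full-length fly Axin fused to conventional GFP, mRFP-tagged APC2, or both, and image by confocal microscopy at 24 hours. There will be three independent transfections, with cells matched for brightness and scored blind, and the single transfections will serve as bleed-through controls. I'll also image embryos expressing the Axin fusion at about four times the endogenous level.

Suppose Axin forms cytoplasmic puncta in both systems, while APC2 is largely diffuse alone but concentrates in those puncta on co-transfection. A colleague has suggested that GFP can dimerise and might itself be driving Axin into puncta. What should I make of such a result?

Let's start with what differs between our samples. APC2 alone and APC2 with Axin share the same red tag, cell line and transfection reagent, but the second sample gains GFP as well as Axin. Any effect of GFP therefore won't cancel, and the embryos carry the same tag, so we have to weigh it on its own.

Conventional GFP dimerises weakly, with a dissociation constant of roughly 100 micromolar. Even an overexpressed fusion is probably around the low micromolar range, where only a few percent would pair through GFP, and four times the scarce endogenous Axin in embryos should be far lower. A dimer also cannot build a large assembly without other contacts. Axin already has those, since its DIX domain polymerises head to tail and it binds several multivalent partners. Once Axin has concentrated, GFP contacts could add some stability or alter punctum size, but they are unlikely to be the cause.

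Could the red signal enter puncta for a reason other than APC2 binding? The single transfections cover bleed-through, and brightness matching makes higher APC2 expression a poor explanation. We don't expect mRFP to pair appreciably with GFP, whereas APC2 has SAMP repeats that bind Axin. That gives us a specific route for recruitment that owes nothing to either tag.

So we should read the result as Axin forming assemblies through its own interactions and recruiting APC2 into them in SW480 cells. The embryos show that puncta also form in fly tissue at modest overexpression, although we shouldn't infer their size or number at endogenous levels. An A206K monomeric GFP fusion would answer the colleague directly, and we would expect both puncta and recruitment to persist, but the interpretation needn't wait for it.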